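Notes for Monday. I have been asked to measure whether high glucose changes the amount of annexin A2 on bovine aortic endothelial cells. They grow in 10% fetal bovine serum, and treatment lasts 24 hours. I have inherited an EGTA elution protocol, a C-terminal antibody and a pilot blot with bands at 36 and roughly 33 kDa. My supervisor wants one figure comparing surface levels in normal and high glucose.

If I quantify only 36 kDa, I will underestimate the surface pool, because the lower band is probably N-terminally clipped protein. My instinct is to block plasmin, but a chymotrypsin-like activity, probably from serum, may do most of the cutting. Their fragments are almost the same size, and blocking either enzyme leaves the other working.

So I need fresh 30 µM chymostatin together with 0.66 µM α2-antiplasmin in both glucose conditions for the whole 24 hours. The supporting evidence is qualitative and comes from one endothelial line, so I will also run wells with each inhibitor alone and with neither.

I will elute with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C, then resolve 30–36 kDa beside lysate of stripped cells as my full-length reference. A fragment that merely shifts or sharpens would suggest that a second protease is still active. I want almost nothing below 36 kDa.

I should blot the medium too, since plasmin inhibition can increase release of membrane-bound annexin A2.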